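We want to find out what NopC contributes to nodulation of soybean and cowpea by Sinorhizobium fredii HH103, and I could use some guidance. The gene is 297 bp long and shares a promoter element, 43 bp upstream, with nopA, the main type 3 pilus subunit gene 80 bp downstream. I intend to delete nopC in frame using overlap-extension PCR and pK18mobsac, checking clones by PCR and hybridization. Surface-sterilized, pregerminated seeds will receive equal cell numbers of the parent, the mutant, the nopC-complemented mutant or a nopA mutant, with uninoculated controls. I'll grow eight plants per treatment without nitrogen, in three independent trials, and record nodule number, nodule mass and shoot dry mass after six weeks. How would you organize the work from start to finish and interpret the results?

Let's draw the promoter, nopC and nopA in a row and ask what else our deletion changes. If it lowered NopA, we would lose the pilus and blame NopC for a general secretion defect. An unmarked, in-frame deletion makes that unlikely, because it preserves the promoter and the 80 bp spacer carrying nopA's ribosome binding site, and introduces no premature stop. Complementation with nopC alone tests this directly.

Next, our complemented strain differs by carrying a vector, which could be lost during six weeks without selection. That would weaken rescue, but could hardly fake it. We can use a stable vector or a single chromosomal copy under the native promoter, and check retention in nodule isolates.

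So the design holds, and we start by joining roughly 600 to 800 bp flanks, keeping a few codons at each end of nopC. We conjugate the pK18mobsac construct into HH103, select kanamycin-resistant integrants, counterselect on sucrose, and confirm by PCR, hybridization and junction sequencing. After complementing, we check growth and compare genistein-induced supernatants for NopA and other Nops. Then we inoculate a named cultivar of each host, keeping pots from sharing drainage, and harvest at six weeks. Uninoculated plants should be nodule-free and nitrogen-starved.

We interpret each host separately. Poorer nodulation by the mutant, restored by complementation, means NopC helps, while better nodulation that is reversed means it hinders. Nodule mass and shoot mass tell us whether a change in number matters to the plant. A phenotype milder than the nopA mutant's suggests that other effectors contribute. A matching phenotype suggests that NopC is either a major effector or needed for delivery, which the supernatants help distinguish. Failed rescue sends us back to nopA expression and the construct, and no difference means no detectable contribution in that cultivar under these conditions.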